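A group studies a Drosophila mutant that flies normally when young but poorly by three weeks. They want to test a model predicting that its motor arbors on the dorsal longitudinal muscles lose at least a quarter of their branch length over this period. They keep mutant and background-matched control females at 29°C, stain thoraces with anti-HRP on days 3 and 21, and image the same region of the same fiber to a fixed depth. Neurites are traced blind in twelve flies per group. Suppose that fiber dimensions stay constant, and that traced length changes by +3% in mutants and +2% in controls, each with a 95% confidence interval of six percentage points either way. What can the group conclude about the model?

The model predicts a change of minus 25% or worse, while the mutant interval runs from minus 3% to plus 9%. Relative to controls, the change is about plus one point, with an uncertainty of roughly eight or nine points if the groups are independent. Twelve flies per group was therefore enough, provided traced length reflects motor branch length.

Anti-HRP recognizes a carbohydrate epitope on neuronal membranes generally, so it does not identify motor neurons or show that they work. Modulatory fibers in the field would be traced too, and could dilute a loss. However, for a 25% motor loss to appear as only 3%, stable nonmotor fibers would have to supply nearly nine tenths of the length. That is implausible on a muscle so densely supplied by motor branches. They could instead sprout, but would have to replace the missing length almost exactly.

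Dying branches could also keep their staining. A tracer might join a row of fragments into one neurite, and blinding would not prevent that. This is the most credible way to hide a loss, although it requires a quarter of the arbor to remain as traceable debris, and nothing described suggests that.

Muscle shrinkage could pull more arbor into a fixed imaging volume, but fiber dimensions stayed constant. Poorer antibody penetration in older thoraces would tend to create an apparent loss, and the controls show none. Regrowth of motor branches could conceal turnover, but the prediction concerns net length. Loss confined to other fibers remains possible, though a model of general arbor loss should apply to the sampled region too.

The group can conclude that the predicted loss did not occur in this region between days 3 and 21 at 29°C, and that the model as stated is contradicted there. I am quite confident of that reading. My one check would be to look through the existing day 21 stacks to confirm that the traced mutant branches are continuous. The flight defect still needs an explanation, and these length measurements say nothing about how well the surviving terminals transmit.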